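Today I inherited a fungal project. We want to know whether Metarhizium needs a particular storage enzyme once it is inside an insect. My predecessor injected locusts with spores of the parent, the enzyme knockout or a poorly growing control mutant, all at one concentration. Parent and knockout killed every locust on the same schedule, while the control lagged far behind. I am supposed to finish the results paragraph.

I cannot call the enzyme dispensable yet. A fully lethal dose may conceal a modest defect while still exposing the control's severe one. I will reduce the parent's dose in threefold steps until about 5–10% of locusts survive, then run both strains together there and threefold higher. I will match viable counts, watch for late deaths and use a log-rank test at each dose. The evidence for this approach is limited and bacterial, so my own titration must establish the spore numbers. Meanwhile, I can only write that no difference was detected at this dose.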